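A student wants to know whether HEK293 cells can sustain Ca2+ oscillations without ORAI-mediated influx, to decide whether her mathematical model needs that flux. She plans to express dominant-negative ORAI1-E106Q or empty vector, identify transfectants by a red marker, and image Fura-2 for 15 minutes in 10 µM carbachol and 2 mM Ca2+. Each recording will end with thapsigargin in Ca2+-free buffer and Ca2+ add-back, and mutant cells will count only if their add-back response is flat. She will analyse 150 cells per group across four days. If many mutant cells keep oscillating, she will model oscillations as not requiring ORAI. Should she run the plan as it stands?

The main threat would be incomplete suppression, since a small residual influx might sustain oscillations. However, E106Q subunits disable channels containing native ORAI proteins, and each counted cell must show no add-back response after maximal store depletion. Does that mean zero entry, though? It only means too little to raise bulk Fura-2 signal against the pumps clearing it. During carbachol, the stores recapture much of each spike, so influx need only replace what is exported. A trickle through incompletely silenced channels might do that while the add-back looks flat.

Testing every cell is tempting reassurance, but each test has the same detection limit, and 150 cells will not lower it. Her HEK293 cells could keep oscillating on residual ORAI entry, and she would delete the very flux that sustains them.

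She should therefore not run the plan as it stands. It needs a zero-entry comparison within the oscillation assay. I would record mutant and vector cells in the same carbachol and calcium, with and without 5 µM Gd3+, avoiding millimolar doses, which also block extrusion. If the mutant's remaining oscillations stop, residual entry was probably sustaining them and the flux stays in. Only spiking that persists under that block would justify omitting it.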